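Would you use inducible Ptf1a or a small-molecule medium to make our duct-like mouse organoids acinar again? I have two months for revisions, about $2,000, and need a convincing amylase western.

I'd use small molecules for early-passage, wild-type, acinar-derived organoids, and otherwise Ptf1a. Expect partial conversion either way.

1. Use EGF-free, R-spondin-free B-27 medium with 1 mM each N-acetylcysteine and nicotinamide, 4 µM CHIR-99021, 5 µM DAPT, 0.25 µM CP-673451, and 2 µM each JNK-IN-8, IDE1, DMH1 and tofacitinib.
2. Add 10 µM dexamethasone and 0.2 µM picropodophyllin for days 0 to 4 only, since both start redifferentiation but hinder maturation.
3. Check Cpa1 and Amy2 by qPCR on day 8, then blot. Remove the matrix thoroughly, and include uninduced cells and heavily diluted pancreas lysate.

As backup, borrow an all-in-one Tet-on Ptf1a vector now. Allow four weeks for selected pools, then 7 to 10 days with 1 µg/ml doxycycline in reduced EGF and R-spondin.

If Amy2 barely rises, soften the claim. Ask the editor now whether fresh acini could address the reviewer's point.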